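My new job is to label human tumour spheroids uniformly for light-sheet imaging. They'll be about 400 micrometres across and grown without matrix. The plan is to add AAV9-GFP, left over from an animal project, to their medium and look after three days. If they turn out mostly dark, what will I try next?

I'd be judging the spheroids by a single carrier, inherited from a different setting. When a carrier suits the cells badly, even exposed ones stay dark, yet in thick tissue this is readily mistaken for a diffusion barrier.

AAV9 is often weak in culture, so I suspect I could make ever smaller spheroids and gain little. In kidney organoids it gives essentially no signal where AAV6 lights up almost everything, and that gap persists in monolayers. AAV6 can lead in tumour spheroids too, though our line may differ.

So I'll compare capsids first: AAV6, AAV2 and AAV9, with the same cassette, starting at 100,000 vector genomes per cell. I'll treat spheroids and flat cultures together, keep untreated controls, and count positive cells at 72 hours. Only if the best capsid labels flat cultures well but leaves spheroid cores dark will I work on penetration.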